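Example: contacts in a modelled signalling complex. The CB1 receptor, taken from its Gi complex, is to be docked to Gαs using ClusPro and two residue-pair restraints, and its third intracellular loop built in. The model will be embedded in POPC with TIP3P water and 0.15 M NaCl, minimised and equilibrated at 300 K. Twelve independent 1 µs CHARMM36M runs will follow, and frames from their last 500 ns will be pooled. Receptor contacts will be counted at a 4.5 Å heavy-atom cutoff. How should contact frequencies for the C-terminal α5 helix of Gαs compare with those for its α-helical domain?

What does our count respond to? It records heavy atoms lying within 4.5 Å, whatever put them there. We start with CB1's intracellular cavity open, and restrained docking should seat α5 inside it. The α-helical domain lies on the far side of the Ras-like domain, roughly several nanometres from the receptor core.

Could the runs diverge enough to make pooling meaningless? They may differ in tilt and individual residue pairs, but reversing the ranking would require α5 to withdraw and Gαs to reorient extensively in many runs. That is unlikely within a microsecond. The modelled third loop could brush a mobile helical domain, but such intermittent contacts would hardly rival those of a buried helix.

Now suppose CB1 did not really couple to Gs. We would probably see the same pattern, because our starting pose supplies it and dissociation is slow on this timescale. The contacts therefore describe the model without demonstrating coupling.

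We should expect α5 contacts to be far more frequent, with several residues touching TM3, TM5, TM6 and the second intracellular loop in most frames. The α-helical domain should be at or near zero, and that ranking should hold in individual runs as well as the pool.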